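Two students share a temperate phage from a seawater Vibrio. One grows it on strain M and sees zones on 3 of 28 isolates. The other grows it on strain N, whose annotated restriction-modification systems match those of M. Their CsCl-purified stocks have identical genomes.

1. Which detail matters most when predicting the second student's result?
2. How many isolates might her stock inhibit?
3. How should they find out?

1. The stocks were produced by different strains. Matching genomes, purification and restriction-modification annotations cannot guarantee matching ranges, possibly because hosts methylate phage DNA differently.

2. Anything from almost none to about twenty is plausible. Switching producers can change coverage severalfold, even from around 10% to 70%, so three is an unreliable forecast. The evidence is too sparse to supply a standard multiplier.

3. They should spot both stocks on the same lawns at equal titre in triplicate, report each separately, and plate dilutions to check that zones reflect replication.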